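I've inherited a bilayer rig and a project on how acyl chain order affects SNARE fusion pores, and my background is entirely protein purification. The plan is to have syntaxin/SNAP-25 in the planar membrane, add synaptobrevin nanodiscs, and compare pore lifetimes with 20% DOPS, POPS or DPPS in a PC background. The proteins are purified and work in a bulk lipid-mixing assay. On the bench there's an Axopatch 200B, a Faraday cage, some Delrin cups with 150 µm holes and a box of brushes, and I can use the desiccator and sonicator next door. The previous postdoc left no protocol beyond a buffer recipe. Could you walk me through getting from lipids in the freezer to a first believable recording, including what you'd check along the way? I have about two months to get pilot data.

DPPS won't dissolve reliably in decane, even with warming, so deliver your lipids from water and add decane last. Prepare all three mixtures this way so they are comparable.

Learn on painted, protein-free DOPC/DOPS. Warm the stocks before opening, mix in chloroform, dry under nitrogen, desiccate for an hour and dissolve at 20 mg/mL in decane. Chloride silver wires in bleach, check the amplifier with its model cell, and prime a clean hole with lipid. Dry, add buffer, zero the offset and paint. Expect thinning to roughly 40 to 70 pF above background, and under 1 pA leak at 100 mV. Gramicidin in a dedicated cup makes a good practice channel.

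For experiments:

1. Suspend dried 80:20 DOPC:PS in water at 30 mM.
2. Mix 5 µL with 1 µL of syntaxin/SNAP-25 liposomes (400 µM lipid, 400 nM protein).
3. Vacuum-dry over the hole, cup horizontal, for 60 minutes.
4. Mount immediately, fill the cup with 25 mM HEPES, 10 mM KCl, pH 7.4, and press its top to unplug the hole.
5. Fill the outer (cis) chamber with 25 mM HEPES, 100 mM KCl, and connect agar bridges.
6. Reseal with a brush dipped in plain decane, confirm thinning and exchange the cis buffer.

Once the baseline is quiet, add nanomolar nanodiscs. Record at about 50 mV, filtering at 1 to 2 kHz and sampling at 10 kHz or more, with the stirrer off.

Believe pores that recur across membranes, vanish with empty discs or without t-SNAREs, and are prevented by soluble synaptobrevin. Final DPPS content is uncertain and gel domains are possible, so check function: with synaptotagmin-1 in the discs, 0.5 mM free calcium should stabilise pores in DOPS but not DPPS.

Allow two weeks for membranes, three for pores and controls, and three for comparisons, aiming for five membranes each. POPS needs validating with this method. Folded bilayers are the fallback.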